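A band near 95 kDa on a blot of gene-edited malaria parasites may look like the tagged target protein. But the editing enzyme Cas9 can carry the same tag and give a band there too, probably a fragment.

Similarly, antibody Fab preparations can contain heavy chains paired with each other. These dimers fail to bind antigen, yet match proper Fab in size and melting temperature. In each case, an unexpected species is added to the expected one's total.

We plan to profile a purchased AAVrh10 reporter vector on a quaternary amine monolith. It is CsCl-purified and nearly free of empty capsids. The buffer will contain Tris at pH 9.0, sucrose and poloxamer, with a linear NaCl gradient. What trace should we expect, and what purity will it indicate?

One signal is again standing for one species, although relatives may contribute to it. Expect probably one dominant peak, which, like the blot band or Fab band, may flatter the sample. The candidate impostor is a full capsid with an externalized VP1 N-terminus. In AAV8, such particles survive CsCl banding, carry barely more deamidation, and seem less potent.

Magnesium decides whether they are seen: in AAV8 they mostly overlap the main peak without it, and elute separately, later, at 10 mM MgCl₂. For AAVrh10 this is only a suspicion. Compare small runs at 2, 5 and 10 mM, and reinject any late fraction to see whether it holds its position. Before quoting purity, probe its intact particles with an antibody to the VP1-unique region.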